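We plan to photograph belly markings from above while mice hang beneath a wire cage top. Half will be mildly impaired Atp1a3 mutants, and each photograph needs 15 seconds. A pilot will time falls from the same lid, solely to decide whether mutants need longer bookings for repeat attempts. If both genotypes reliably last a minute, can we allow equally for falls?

Yes, although it is worth thinking through, because timing a fall tells you nothing of how the animal stayed up. That misleads when a substitute preserves an outcome and you use the outcome to judge the part replaced. For example, an import signal added to a protein may stand in for a deleted motif in binding a partner, hiding that motif's binding role.

Likewise, impaired mice can match healthy hang times, probably by staying still, hooking their hind paws and wrapping their tails. A strength study would need posture scoring and a thin rod that makes them lift their hindquarters and travel.

Your bookings, however, depend only on whether they remain on this lid for 15 seconds. A mouse anchored by its tail has remained there too. Run the timed pilot as planned, and schedule from it.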